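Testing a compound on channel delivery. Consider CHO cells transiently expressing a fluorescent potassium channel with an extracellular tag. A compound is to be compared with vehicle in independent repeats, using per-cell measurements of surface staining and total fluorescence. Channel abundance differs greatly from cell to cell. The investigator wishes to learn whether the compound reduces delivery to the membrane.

Retain healthy bright cells, avoid saturation, and compare background-corrected surface-to-total ratios between treatments within shared, preselected expression bins. An overall mean can understate a defect in high expressers, as it does for VSVG in SEC23A-depleted HeLa cells.

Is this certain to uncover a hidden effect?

No. The pattern is not established for this channel or compound, and binning only tests for it. Pool if the effect is flat across a well-sampled range and overall expression is similar. Otherwise, report each bin separately.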